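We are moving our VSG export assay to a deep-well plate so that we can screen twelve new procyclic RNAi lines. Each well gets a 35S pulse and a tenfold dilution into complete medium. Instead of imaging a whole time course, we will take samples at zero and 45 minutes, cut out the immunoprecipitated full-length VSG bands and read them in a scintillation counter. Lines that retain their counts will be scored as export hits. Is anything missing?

Add cycloheximide to the diluent beforehand. Some such lines keep incorporating 35S for up to half an hour after dilution, so fresh counts can replace exported ones and create a false hit. Two readings cannot expose this.

Nobody knows how widespread it is, so first count full-length plus shed VSG at 0, 5, 10, 20 and 30 minutes in each line, induced and uninduced. Compare plain medium with 10–100 µg/mL drug, and screen at the smallest concentration that prevents an increase. Go drug-free only if the untreated totals stay steady.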